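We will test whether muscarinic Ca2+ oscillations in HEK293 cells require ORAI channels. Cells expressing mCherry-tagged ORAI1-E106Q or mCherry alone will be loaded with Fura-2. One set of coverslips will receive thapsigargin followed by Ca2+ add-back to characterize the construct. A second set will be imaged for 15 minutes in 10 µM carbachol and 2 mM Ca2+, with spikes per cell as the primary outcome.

Block will be classified from the carbachol recordings. Although E106Q largely stops oscillations in HSG salivary cells, it can flatten the HEK293 add-back while spiking continues, probably on influx too small for Fura-2 to detect.

Both groups will therefore be recorded with and without 5 µM Gd3+, our zero-entry control. Analysis will proceed only if every group fires an initial spike and Gd3+-treated controls run down. If Gd3+ reduces late spiking in mutant cells, we will report partial block. We will report functionally complete block only if they run down like Gd3+-treated controls and Gd3+ adds nothing.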